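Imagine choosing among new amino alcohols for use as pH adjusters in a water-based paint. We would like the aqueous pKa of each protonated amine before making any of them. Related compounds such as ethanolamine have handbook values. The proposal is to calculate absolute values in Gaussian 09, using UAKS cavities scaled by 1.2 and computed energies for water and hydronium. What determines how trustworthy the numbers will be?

Start from the quantity calculated, pKa = [G(amine) − G(protonated amine) + G(hydronium) − G(water)]/(RT ln 10) − 1.74, whose final term represents bulk water. Its error has a solute part and a reference part. The reference part, and anything the solutes share, shifts every candidate together. Such a shift drops out of differences between analogues but stays in absolute values, so a sensible ranking cannot vouch for the numbers.

For free amino acids in water, routine IEF-PCM with this cavity and reference is about two units high on average. D-PCM mostly cures that, though only with explicit compensation for charge lying outside the cavity. Amino alcohols fall outside that established range, so let known compounds choose the model.

Optimize several close handbook analogues with IEF-PCM/`6-31+G*`. Run M06-2X/`6-311++G**` single points using `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` and `ICOMP=4`, `Radii=UAKS`, `Alpha=1.2`, `Surface=SES`. Repeat with IEF-PCM replacing compensated D-PCM, holding everything else constant and giving each model its own water and hydronium energies.

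This reveals which model predicts better without explaining why. Take compensated D-PCM if it wins and meets your tolerance. Stay with IEF-PCM if it is adequate and unbeaten. When neither is adequate, fit an offset to the analogues and judge the accuracy again.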